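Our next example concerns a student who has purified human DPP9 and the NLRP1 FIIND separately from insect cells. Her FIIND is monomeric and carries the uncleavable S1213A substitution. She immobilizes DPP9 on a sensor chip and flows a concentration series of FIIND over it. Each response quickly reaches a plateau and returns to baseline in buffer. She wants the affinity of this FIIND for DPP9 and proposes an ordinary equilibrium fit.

Should she go ahead? Recall when these proteins mislead us. If you want the ternary complex, you need a free UPA in addition to a whole FIIND. Autocleaved FIIND stays too tightly assembled to provide enough, so you express UPA separately as a SUMO fusion. Omit it, and an encouraging pull-down and gel filtration can end in bare DPP9 dimer on SEC–MALS.

Now look at her construct. It cannot cleave, and she is asking only how tightly it binds. Nothing in her experiment depends on releasing UPA. The binary interaction is exactly what she means to measure, and continuous flow holds the free FIIND concentration steady.

So she proceeds as proposed. She subtracts the reference and buffer responses, plots each plateau against the FIIND concentration F, and fits R = Rmax × F/(Kd + F). She should anticipate a Kd of a few micromolar and cover concentrations well to either side. Findings on this system vary among laboratories, so she checks that her own curve approaches saturation, then reports the binary Kd.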